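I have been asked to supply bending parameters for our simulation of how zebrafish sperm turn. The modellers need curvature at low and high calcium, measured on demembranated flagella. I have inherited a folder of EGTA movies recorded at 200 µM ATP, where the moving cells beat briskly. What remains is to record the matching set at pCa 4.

Those movies don't tell me that the recipe works in calcium. Higher ATP buys speed at the cost of reactivated cells, and at pCa 4 this concentration could leave me nothing to trace. That limit may depend on the buffer, so I'll check ours with 50, 100, 150 and 200 µM ATP in both solutions, holding ADP at 50 µM for more uniform frequencies. I'll keep whichever level gives the most steady beaters in calcium, however slow. If it isn't 200 µM, I must refilm the EGTA set to match.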